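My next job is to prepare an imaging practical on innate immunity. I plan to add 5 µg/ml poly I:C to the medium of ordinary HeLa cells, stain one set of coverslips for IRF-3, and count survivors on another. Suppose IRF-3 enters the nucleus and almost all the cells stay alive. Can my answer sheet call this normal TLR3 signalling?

I should think about whether the survival needs any special explanation. TRIF, the adaptor for TLR3, does help kill HeLa cells when PKR is active at the same time. That happens after poly I:C is injected into the cytoplasm or transfected. PKR makes the signal lethal at least partly by bringing down cFLIP, an inhibitor of caspase 8. If I were explaining that sort of death, I would want each knockout and the double.

My students will only be pipetting RNA into the medium. In HeLa cells this route stimulates endosomal TLR3 without activating PKR, and nothing else in the practical switches the kinase on. Nuclear IRF-3 in living cells is therefore just what I should expect. The staining shows that the signal arrived, and that signal alone kills very few cells.

Extra knockout lines and a drug-controlled PKR would add nothing to this exercise. I will prepare treated and untreated coverslips, have the class score nuclear staining and survival, and give ordinary TLR3 signalling as the answer.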